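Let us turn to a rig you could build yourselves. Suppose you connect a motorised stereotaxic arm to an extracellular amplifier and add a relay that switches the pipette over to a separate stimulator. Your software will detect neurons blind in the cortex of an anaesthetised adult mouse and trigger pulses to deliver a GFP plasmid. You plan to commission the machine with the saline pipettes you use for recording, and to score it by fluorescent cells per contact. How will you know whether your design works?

A hasty commissioning report would blame the relay or the stimulator for a failure caused by the liquid in the pipette. In blind plasmid electroporation in the mouse brain, saline detects neurons but fails to label them, and so does ACSF. Your machine could make good contacts, deliver exactly the intended current and still score zero. Rearranging the electronics leaves the same solution against the same membrane.

Give the machine a filling that supports transfection. Potassium gluconate internal solution produces labelled neurons, at roughly one per six penetrations even with ordinary patch pipettes and untuned pulses. Write down the whole recipe: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add 0.1–0.2 µg/µl plasmid and 250 µg/ml Alexa-594, then filter at 0.2 µm.

As starting values, program negative pulses of 0.5–2 ms at 50 Hz for 0.3–2 s, delivering about 1–1.5 µA. Commission the rig with this internal solution from the first mouse, and count the green cells after 4–7 days.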